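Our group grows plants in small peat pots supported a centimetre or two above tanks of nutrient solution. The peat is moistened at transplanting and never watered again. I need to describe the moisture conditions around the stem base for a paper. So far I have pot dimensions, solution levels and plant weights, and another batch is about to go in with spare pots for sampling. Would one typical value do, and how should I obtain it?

Moisture in suspended peat depends heavily on whether each plant's roots form a wick. Surface tension pulls wet, parallel roots together, and a bundle of only three spanning 1–2 cm can keep a pot above 70% water by volume. A pot can thus be dry before its roots cross and very wet later, while its neighbour stays dry. Assuming that all are dry can put you out by 40 percentage points or more.

The lift in a fully wettable channel is roughly h = 15/r, with height and radius in millimetres. A radius of 0.5 mm gives 30 mm, enough to clear your gap.

1. Record the gap and pot height. View the roots where they hang, because lifting a pot can make them stick together.
2. Score every pot as having no roots in the solution, separate roots, or an unbroken wet bundle. This is the most important step, and plentiful roots alone do not establish a connection.
3. Expect unconnected pots to dry, possibly below 30%, and bundled pots to hold about 70% or more. Give pots with separate roots no value until you have measured them.
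4. Sample every class shortly after transplanting and again once established. Weigh, oven-dry and reweigh the peat. Percent water is 100 × grams lost / pot volume in cubic centimetres.
5. Report the frequency and moisture of each class at each date, stating whether roots made a capillary connection. One mean could conceal both extremes.
6. Part the bundles beneath a few pots and see whether they dry compared with untouched ones.

Compare plant weights between classes too, since very wet peat holds little air, although compaction could also explain differences.

The expected percentages rest on thin evidence, and some pots may never become wet. Wicking should matter less with taproots, wider gaps or water-repellent peat, while direct contact with the solution can wet a pot whatever its roots do.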